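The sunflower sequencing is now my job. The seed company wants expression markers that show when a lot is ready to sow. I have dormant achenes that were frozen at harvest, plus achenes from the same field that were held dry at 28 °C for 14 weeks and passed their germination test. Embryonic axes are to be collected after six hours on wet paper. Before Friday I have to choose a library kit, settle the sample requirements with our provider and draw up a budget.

My first instinct is to expect equally good RNA from both lots, but passing a germination test does not establish that. Warm afterripening can lower RIN by about two units, and the gap can outlast early imbibition. I will pencil in the dormant value minus two. That figure comes from rice and may not transfer to an oilseed, so a paired pilot extraction comes first.

The crucial call is to the provider. Their usual minimum of 7 could fail every ready-to-sow sample. I want values near 6 accepted, and the same degradation-tolerant kit used throughout.

If the stored replicates are evenly low while the dormant ones are intact, I will not spend money on re-extraction. Scattered values, poor controls or scores far below 6 would send me back to the bench.

I cannot simply correct for RIN, because that could subtract dormancy too. I will budget for an additional incubation too cold for germination, giving me another low-RIN group. If only one of those groups diverges, while gene counts and top transcripts stay stable, degradation is a poor explanation. Respiration markers might still just signal recovery from storage.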